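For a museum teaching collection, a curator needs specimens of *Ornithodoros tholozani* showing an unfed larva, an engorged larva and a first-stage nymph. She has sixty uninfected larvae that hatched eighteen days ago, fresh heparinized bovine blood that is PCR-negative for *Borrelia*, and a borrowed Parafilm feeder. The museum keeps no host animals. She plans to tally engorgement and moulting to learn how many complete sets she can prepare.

Such tallies arise from two successive events: a larva gains access to blood, and it then uses that meal to moult.

**1. What would a low tally from the borrowed feeder mean?**

It would probably reflect poor access. Larvae of this species seem too small to attach through a membrane, so even healthy, hungry ones may stay flat.

**2. How should she obtain engorged specimens?**

She should submerge the larvae in blood overnight. At eighteen days, they are within the working age of 14–32 days. Each 1.5 mL conical tube receives five larvae and 100 µL of blood and goes into a 35°C water bath. Afterwards, she rinses them three times in phosphate-buffered saline and dries them on tissue. Those intended to become nymphs go into separate ventilated tubes at 25°C and 80% relative humidity in the dark.

**3. What should she check before committing all sixty?**

Since the ideal soaking time is unsettled, she should time a few tubes and confirm that they yield nymphs. She counts engorgement and deaths out of all larvae exposed, and moults out of those engorged.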